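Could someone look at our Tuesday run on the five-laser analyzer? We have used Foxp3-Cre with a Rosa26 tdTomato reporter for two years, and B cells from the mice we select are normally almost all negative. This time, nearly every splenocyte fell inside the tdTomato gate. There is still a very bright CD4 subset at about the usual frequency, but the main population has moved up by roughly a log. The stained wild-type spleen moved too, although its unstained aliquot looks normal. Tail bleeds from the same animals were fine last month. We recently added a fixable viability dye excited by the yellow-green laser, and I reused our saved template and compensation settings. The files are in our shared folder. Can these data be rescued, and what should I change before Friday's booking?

Yes, the data can probably be rescued. Going by your description, as I can't open the folder, the likeliest cause is the new viability dye spilling into the tdTomato detector, uncorrected by the old matrix. Even live cells take up some dye. The wild type has no tomato and shifts only when stained, which clears your mice and argues against instrument drift. The runner-up is a degraded or undercompensated PE tandem, if your panel has one.

To recover Tuesday's run:

1. Plot viability against tdTomato for the stained wild type, including dead cells. A diagonal with dead cells highest in both points to the dye.
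2. Confirm with wild-type cells stained with the dye alone and with everything except the dye. If only the second tube shifts, check the antibodies singly and replace or recompensate the culprit.
3. Record single stains at Tuesday's voltages after instrument QC. Use an equal mix of live and heat-killed wild-type cells for the dye (65°C for about five minutes), and unstained reporter splenocytes for tomato, since PE beads have a different spectrum.
4. Calculate a new matrix and apply it to Tuesday's files, which normally retain the uncompensated values.
5. Gate live singlets and reset the tomato gate on the stained wild type. It has worked if B cells are negative again and the bright CD4 subset keeps its usual frequency.

Compensation won't recover off-scale events or remove spreading. If the negatives remain broad, report the bright Treg frequency and avoid conclusions about dim cells.

For Friday, I'd switch to a near-infrared or violet fixable dye, whichever channel is free. If you must keep this one, titrate it from about 1:500 to 1:4,000 in protein-free PBS and use the lowest amount that separates dead cells. Either way, run fresh compensation controls and a fully stained wild type, then save a new template.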